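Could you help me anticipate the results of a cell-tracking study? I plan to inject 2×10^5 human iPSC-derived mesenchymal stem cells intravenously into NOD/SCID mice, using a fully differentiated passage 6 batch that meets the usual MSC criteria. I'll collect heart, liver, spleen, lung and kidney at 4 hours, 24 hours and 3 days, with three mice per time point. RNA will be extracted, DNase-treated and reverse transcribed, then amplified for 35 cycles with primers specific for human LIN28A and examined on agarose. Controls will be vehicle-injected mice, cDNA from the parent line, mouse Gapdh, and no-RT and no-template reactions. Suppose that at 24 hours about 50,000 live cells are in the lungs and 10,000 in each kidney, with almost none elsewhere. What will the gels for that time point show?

RT-PCR finds cells only if they express the chosen transcript. LIN28A is a pluripotency gene that is switched off as iPSCs become MSCs, so it reports residual undifferentiated cells. Weak expression of a housekeeping gene such as POLR2E might limit sensitivity in a tracking assay, but your primers do not target it. Your fully differentiated cells will have essentially no LIN28A to amplify. To locate them, use human Alu qPCR on genomic DNA or human-specific GAPDH primers.

At 24 hours, expect Gapdh bands from all mouse tissues, a LIN28A band from the parent iPSCs, and blank negative controls. All five organs will be negative for LIN28A, including the lungs and kidneys that contain live cells.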